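Iron-chelate tips are meant to catch phosphate-bearing peptides from a protein digest. Add mass tags for quantification, and many slip through, although their phosphates are untouched. The catch still looks pure, which hides the loss. An attachment can leave a molecule's recognition site intact and yet change where the whole molecule sticks.

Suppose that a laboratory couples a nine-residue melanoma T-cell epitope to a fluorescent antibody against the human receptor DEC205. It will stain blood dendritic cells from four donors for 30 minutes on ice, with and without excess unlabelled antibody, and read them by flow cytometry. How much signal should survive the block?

Here too, expectations for a modified molecule come from its unmodified parent, although added material brings chemistry of its own. The epitope corresponds to the mass tag, but the risk is extra binding, which would make receptor-directed delivery look greater than it is.

In mice, a minimal ovalbumin epitope coupled to anti-DEC205 itself binds dendritic cells, even on ice, leaving signal that receptor blockade cannot remove. For this human epitope, residual staining is only a suspicion. To settle it, couple the peptide at similar loading to an irrelevant antibody of the same isotype, and stain with and without 15 µM free peptide, added 15 minutes earlier. If free peptide removes that staining, try a longer peptide or a genetic antigen fusion, and repeat the block.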